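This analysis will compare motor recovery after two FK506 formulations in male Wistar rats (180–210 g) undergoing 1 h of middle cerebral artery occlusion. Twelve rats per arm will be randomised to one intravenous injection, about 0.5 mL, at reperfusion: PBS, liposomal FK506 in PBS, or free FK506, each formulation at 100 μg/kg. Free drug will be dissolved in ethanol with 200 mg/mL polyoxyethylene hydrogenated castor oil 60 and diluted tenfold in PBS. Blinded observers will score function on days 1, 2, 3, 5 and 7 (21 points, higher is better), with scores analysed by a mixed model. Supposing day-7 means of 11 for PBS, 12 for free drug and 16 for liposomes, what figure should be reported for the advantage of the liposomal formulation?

Only your free-drug arm receives ethanol and castor-oil surfactant, so it is worth working out whether they could move the score. After dilution, 0.5 mL contains at most about 40 mg of ethanol and 10 mg of surfactant, or roughly 0.2 g/kg and 50 mg/kg. Ethanol can protect ischaemic brain, but generally at doses several times higher, and this single dose will clear within an hour or two. The surfactant is a standard solubiliser for intravenous FK506, and a lasting motor benefit from one injection is unlikely. Your numbers also leave little room for one, since drug and vehicle together beat PBS by only one point. Any vehicle benefit would narrow the liposomal lead. To create that lead, the vehicle would have to cost about four points at day 7, which is implausible at these doses.

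FK506 is also hydrophobic, so it could precipitate on dilution or stick to plastic, leaving the free-drug arm underdosed. However, you have only about 40 μg/mL of drug in 20 mg/mL of surfactant, far above the concentration needed to form micelles. That should keep it dissolved, with little lost during brief contact with a syringe.

Report a 4-point advantage for liposomal over free FK506 at day 7 (16 versus 12 on the 21-point scale), with the 95% confidence interval from the mixed model's day-7 contrast. The differences from PBS, 5 points for liposomes and 1 for free drug, belong alongside it. The figure compares the two formulations as administered at 100 μg/kg and needs no vehicle correction.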